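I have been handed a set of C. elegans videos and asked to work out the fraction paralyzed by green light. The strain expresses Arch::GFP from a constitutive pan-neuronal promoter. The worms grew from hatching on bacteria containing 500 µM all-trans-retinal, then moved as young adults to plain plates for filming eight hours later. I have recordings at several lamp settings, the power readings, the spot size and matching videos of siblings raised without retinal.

Arch works only with retinal bound, and it can acquire retinal only when both are present together. That makes me look twice at the eight hours on plain plates, because free retinal is thought to run short within about six.

The gap would matter if feeding had ended around a heat-shock induction. Arch would need about twelve hours to become fully effective, and most of it would arrive too late to load. But this promoter is constitutive. These worms made Arch throughout growth while eating retinal, and loaded Arch can remain active for a day or more. I see no reason to change the schedule or request a repeat.

I will score the videos as usual. For each setting, I will divide power by illuminated area to get mW/mm², then divide the number of worms that stop by the number moving before illumination. I will plot those fractions with binomial confidence intervals, next to the siblings raised without retinal, which will reveal any stopping caused by the light itself.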